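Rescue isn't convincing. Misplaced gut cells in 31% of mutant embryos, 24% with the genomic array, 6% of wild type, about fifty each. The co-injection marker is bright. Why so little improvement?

My best bet is that the array isn't supplying the gene when or where it's needed, since a bright marker only reports on the cells expressing it. Also, 31% versus 24% with fifty embryos each is compatible with either no rescue or substantial rescue. I'd consider these causes in order:

1. The product is needed maternally. Repetitive arrays are usually silenced in the germline. Cross mutant mothers to marked wild-type males, and compare their heterozygous embryos with those from the reciprocal cross. Defects only from mutant mothers indicate a maternal requirement, best addressed with a single-copy insertion carrying the native promoter and 3' UTR.

2. The array is mosaic. It can be lost from the E lineage, or the relevant neighbours, while staying bright elsewhere. Include an early gut nuclear reporter, such as one driven by elt-2, and compare positive and negative siblings. Integrate the array if rescue tracks with its presence.

3. The construct or dose is wrong. Sequence it and check for missing regulatory regions, including an upstream operon promoter, or try a fosmid. Overexpression could itself misplace cells, so score the array in wild type. If it causes defects, reinject at 1 to 5 ng/µl with carrier DNA to 100 ng/µl, and test three independent lines.

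4. The phenotype isn't simple loss of this gene. Defects from both reciprocal crosses suggest dominance. To exclude a background mutation, outcross and examine an independent allele.

Start with the crosses and the array in wild type, since neither needs new injections. Score blind at a fixed stage and temperature, recording marker status afterwards if you can. About 100 embryos per group will detect a fall from 30% to 12%.

If it remains ambiguous, correct the mutation by CRISPR. That tests causation without the complications of dose, silencing or mosaicism.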